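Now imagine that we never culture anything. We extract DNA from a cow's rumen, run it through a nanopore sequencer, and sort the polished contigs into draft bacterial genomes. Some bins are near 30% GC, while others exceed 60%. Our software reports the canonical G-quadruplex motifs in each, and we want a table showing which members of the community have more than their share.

Judge every bin against copies of itself scrambled one kilobase at a time. Keep each window's dinucleotides and position, make about a thousand copies, count both strands, and ask how rarely a copy reaches the real total.

Why so local? Your low-GC bins may contain long G-rich patches that generate motifs by chance. Scramble whole contigs and you flatten those patches, so your table ends up rewarding patchiness. A kilobase is no proven optimum, so try 200 bases too, remembering that small windows can absorb real signal because motifs contribute their own guanines.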